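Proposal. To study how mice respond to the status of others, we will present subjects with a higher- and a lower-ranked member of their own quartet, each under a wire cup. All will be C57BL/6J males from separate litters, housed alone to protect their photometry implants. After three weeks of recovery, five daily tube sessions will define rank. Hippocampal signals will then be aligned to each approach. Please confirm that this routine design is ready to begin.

Review. The design needs each animal to have a history with the others, yet its only source of history is the test meant to document it. Encounters lasting seconds can show who already yields to whom, but are probably insufficient to establish that. A mouse labeled as the subject's superior may thus be merely a recent winner. Similar signals at the two cups would suggest that the hippocampus ignores status, although there may have been no status to encode.

Singly housed, unfamiliar males can fail to reach stable ranks in a week when they meet only in the tube. Because this is not found everywhere, I would both revise the preparation and verify its outcome.

After recovery, run a home-cage round robin under dim red light, with each male receiving each of the other three for 30 to 60 minutes. Supervise for injury and implant damage. Divide each male's time spent fleeing, avoiding, curling up or fending by the pair's total. High values point to low rank, whereas attacks and minor weight differences do not. Lengthen tube testing to at least seven days of two round robins each, and start recording only when repeat wins exceed chance and four successive rankings agree.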